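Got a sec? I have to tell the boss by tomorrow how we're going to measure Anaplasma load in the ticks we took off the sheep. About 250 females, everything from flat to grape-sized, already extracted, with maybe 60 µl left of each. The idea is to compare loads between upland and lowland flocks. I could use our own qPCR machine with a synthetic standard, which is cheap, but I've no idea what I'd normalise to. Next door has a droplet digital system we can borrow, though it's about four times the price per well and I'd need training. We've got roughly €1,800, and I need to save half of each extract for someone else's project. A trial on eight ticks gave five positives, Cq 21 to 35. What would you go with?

I'd use your own qPCR with the synthetic standard and report copies per tick. Your trial Cqs suit it, and droplet digital would probably exceed the budget.

Don't normalise to total DNA, which sheep blood inflates, and be wary of tick genes, which can also shift with feeding. Instead, scale copies to the whole extract, and include engorgement class and flock in the analysis. Compare prevalence separately from load among positives. Fed ticks may simply contain infected sheep blood, so load partly reflects the host.

Set aside the other project's 30 µl first. Run 2 µl per 25 µl reaction in duplicate, about seven plates, with standards from a million to ten copies on each and flocks mixed across plates. Expect imprecise numbers near Cq 35. Even flat ticks taken off hosts can block amplification outright. This varies between labs, so check by spiking your standard into 40 to 50 negatives across all feeding stages, and use less template if any fail.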